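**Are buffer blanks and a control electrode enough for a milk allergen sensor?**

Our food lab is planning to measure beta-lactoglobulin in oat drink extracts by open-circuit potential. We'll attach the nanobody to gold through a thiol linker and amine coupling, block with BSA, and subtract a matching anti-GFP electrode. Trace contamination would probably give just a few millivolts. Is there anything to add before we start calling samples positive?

**Accepted answer**

Challenge your controls with milk-free oat extract first, and if they shift, start by trying an overnight soak at 4 °C in 10 nM lysozyme in 1× PBS.

On some nanobody-coated gold, unrelated proteins leave the control at a higher potential despite BSA and rinsing. Subtraction can turn that into a false positive, and protein-free buffer cannot test for it. Neither the shift nor the cure is established for your linker chemistry, which is why you should compare preparations.

Divide one batch of controls into fresh, overnight-PBS and overnight-lysozyme groups. Read them after several blanks, then after extract and a rinse. Fresh electrodes that stay within the blank scatter need no soak. Otherwise, take plain PBS if both soaks work, or lysozyme if only that works. Drifting blanks or two failed soaks call for examining layer stability and trying other blockers.

Prepare the sensing electrodes the same way, and test them with milk-free and spiked extract. Then call positives at three standard deviations beyond the average control response.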